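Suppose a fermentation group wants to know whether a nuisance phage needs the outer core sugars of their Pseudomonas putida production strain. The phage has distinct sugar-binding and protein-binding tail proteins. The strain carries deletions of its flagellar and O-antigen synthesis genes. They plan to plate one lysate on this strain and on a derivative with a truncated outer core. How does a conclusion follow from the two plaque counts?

Each count equals the particles plated, N, times the probability, p, that one forms a plaque. With equal inputs, N cancels, so the count ratio estimates p(mutant)/p(parent).

That ratio reflects everything the truncation changes. In a parent bearing O-antigen, it would combine sugar loss with O-antigen loss, and a newly exposed protein could conceal a sugar requirement. Here both strains lack O-antigen, so only the core change remains.

Read the ratio as usual. Near one, conclude that plaquing does not require those sugars. If plaques vanish and complementation restores them, conclude that infection needs that part of the core.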